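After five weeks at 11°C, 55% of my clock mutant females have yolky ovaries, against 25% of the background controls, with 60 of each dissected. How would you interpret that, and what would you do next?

Your mutant line appears less dormant at five weeks, but you can't yet attribute that to the clock. The 30 point gap is convincing if flies are independent (p about 0.001, with a 95% interval of roughly 13 to 47 points). Flies sharing a vial or batch tend to resemble each other, though, so check that it holds across vials.

The main ambiguity is whether mutants enter dormancy less readily or leave it sooner. Even wild-type females often make yolk in the first two weeks, are most fully arrested around week three, and then resume in the cold, so five weeks may catch the rebound. That timing may vary with background, so I'd next run a time course, dissecting at chilling and at two, three, four and six weeks. Use about 45 females per genotype per point, spread over three independent batches, collected within four hours of eclosion and scored blind. Compare each genotype's low point, since yolk at two weeks needn't mean failed arrest. Mutants that never fall as low as controls suggest weaker induction, whereas an equal low followed by an earlier rise suggests poorer maintenance. The same curve shifted in time suggests altered timing. Yolk at chilling would mean that the mutants had a head start. Clock mutations can shift eclosion timing, so clear the bottles carefully, and record deaths in case survival differs.

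Meanwhile, check the genetics. Unless the mutant was recently backcrossed to these controls, background is the strongest alternative explanation. Genotype both stocks for the ls-tim and s-tim variants, which affect dormancy, and backcross for at least five generations if needed. A second allele or the mutation over a deficiency is a quicker test, and genomic rescue would be the most persuasive.

If the effect holds, compare 8 and 16 hour days at 11°C, logging temperature beside the vials because lamps warm them. Controls that respond to day length while mutants don't would suggest disrupted photoperiodic timing. More yolk in mutants under both would suggest a general change in dormancy, perhaps through insulin or juvenile hormone signalling. Many lab strains barely respond to photoperiod, so that comparison is only informative about timing if your controls do. A similar phenotype from disrupting a second clock gene would strengthen the case for the clock itself.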